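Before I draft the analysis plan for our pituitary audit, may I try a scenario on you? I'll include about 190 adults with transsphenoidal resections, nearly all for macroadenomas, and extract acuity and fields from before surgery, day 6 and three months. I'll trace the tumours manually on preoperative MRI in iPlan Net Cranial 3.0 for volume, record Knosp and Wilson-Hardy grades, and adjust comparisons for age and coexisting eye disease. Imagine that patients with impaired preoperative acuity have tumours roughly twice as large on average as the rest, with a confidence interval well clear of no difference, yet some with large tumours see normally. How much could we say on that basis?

The first consideration is what tracing contributes to the volume. Contrast enhancement also brightens normal gland and cavernous sinus, slice thickness blurs the edges, and the operator must decide where tumour ends. For a 25 mm lesion, displacing the entire boundary by 1 mm changes volume by roughly a quarter, whereas doubling it takes about 3 mm all round. Macroadenomas are usually outlined much more consistently than that. The error would also have to follow visual status to create the difference, since random disagreement mainly widens the interval. Tracing is therefore an unlikely explanation.

Selection for surgery deserves a thought too. Small secreting tumours are removed despite normal sight, which could enlarge the contrast between groups. With nearly all cases being macroadenomas, this should mainly affect the size of the ratio and how widely it applies.

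Large tumours with normal acuity are expected. Growth into the sphenoid or cavernous sinus adds volume without compressing the chiasm, chiasmal position varies, and compression often damages the temporal fields before central acuity. The recorded fields and grades will help describe these patients.

The result would support the conclusion that, among these operated patients, larger tumour volume is associated with impaired preoperative acuity, allowing for age and eye disease. Report the adjusted ratio and its interval, preferably from log volumes, and show the overlap between groups. It would not establish a volume threshold for individual patients or predict recovery, which requires the day 6 and three-month data.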